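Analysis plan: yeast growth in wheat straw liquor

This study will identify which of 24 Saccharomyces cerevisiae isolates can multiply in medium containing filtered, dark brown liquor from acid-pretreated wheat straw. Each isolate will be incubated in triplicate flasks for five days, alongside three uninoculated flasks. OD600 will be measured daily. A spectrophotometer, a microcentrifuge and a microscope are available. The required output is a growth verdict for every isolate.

The primary outcome will be the change from time zero in cell OD, defined as follows:

Cell OD = whole-culture OD − OD of the same sample's supernatant.

Uninoculated flasks account for starting color and abiotic drift, but cannot account for color removed by cells. If an isolate lightens the liquor while multiplying, its trace against those flasks could be flat or negative. Clostridium thermocellum can lighten poplar hydrolysate, but that evidence is qualitative and may not extend to yeast. The correction rests on optical reasoning, so we will check it against counts in several cultures.

1. We will read uninoculated medium against water. Its absorbance is the most that fading could conceal.
2. We will include liquor-free cultures to confirm that every inoculum is viable.
3. Immediately after inoculation and daily thereafter, we will read a mixed sample from every flask against water.
4. We will centrifuge that sample, promptly read its clear supernatant at the same dilution and path length, and subtract. Supernatant values will never be shared between flasks or days, since fading may differ.
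5. We will process uninoculated flasks identically to detect precipitates. Their supernatant OD minus a culture's supernatant OD will estimate the bias. If these match throughout, the ordinary blank will suffice.
6. We will score growth when cell OD rises by more than replicate noise.
7. We will check flat or borderline cultures by cell counts or washed-pellet protein. Sugar use and ethanol production will provide supporting evidence of activity, expressed as changes from time zero because the liquor supplies its own solutes.

Flat cultures with only uncorrected readings will be listed as unresolved until retested. Confirmed negatives will be reported as showing no growth within five days, since inhibited cells may start later.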